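A receptor model holding its ligand backwards looks like a failure. Yet drug screening uses only the emptied pocket, and that model can screen best, possibly because its shape suits other compounds. Insisting on the crystal pose eliminates it untested.

Similarly, a bead attached to a rotary enzyme may trace a blur while truly turning. Accepting only clear circles loses many motors and can favour slow ones. In each case, resemblance to an ideal replaces a direct test.

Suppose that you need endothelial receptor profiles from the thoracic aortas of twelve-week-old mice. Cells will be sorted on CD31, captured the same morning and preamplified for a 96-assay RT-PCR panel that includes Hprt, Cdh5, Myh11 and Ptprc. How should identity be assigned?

You are classifying with an assay that registers traces, where insisting on a spotless profile can eliminate an entire genuine class. A Myh11-free cell is your crystal pose or perfect circle. Aortic endothelial cells can all be weakly positive, although observations are few and unexplained, so requiring absence could leave nothing. Real contaminants still need removing, so filter by level.

1. Profile smooth muscle from the same aortas.
2. Set the Myh11 cutoff midway between the populations' median Cts, if that lies in a clear gap.
3. Keep Cdh5-positive, Ptprc-negative cells with later or undetected Myh11, flagging overlaps as ambiguous.
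4. Confirm Gpr116 and Eltd1 expression, with Lgr6 and Mrgprf low or absent. Treat strong expression of both pairs as a likely doublet.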